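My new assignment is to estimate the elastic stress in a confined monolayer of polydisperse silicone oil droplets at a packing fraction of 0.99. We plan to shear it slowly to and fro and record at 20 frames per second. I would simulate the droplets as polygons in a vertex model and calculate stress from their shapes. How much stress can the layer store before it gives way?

My stress comes from droplet shapes, so I need the right elongation at yield. The standard neighbor-exchange cutoff misses that value.

I'll track droplets and find the elongation along the shear direction at which shape change accounts for half the shear. Then I'll fit α in the cutoff ℓ = α√((1−φ)/ρ) to it. Here ℓ separates junction centers, φ is packing fraction and ρ is number per area. I expect roughly twice the classical 2. However, runs begin breaking down at ℓ√ρ = 0.3, so my packing requires α below 3.

Why would the model need a longer cutoff? Nobody knows for sure. Contacts appear to vanish before their end junctions meet, judging only from unquantified frames and the fit itself. Friction or an instability might collapse them, or flow might simply close the gap between frames. The fit could also be covering other model errors.

I'll calibrate α within the stable range, and flag the stress as provisional if the simulated yield elongation still misses mine.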